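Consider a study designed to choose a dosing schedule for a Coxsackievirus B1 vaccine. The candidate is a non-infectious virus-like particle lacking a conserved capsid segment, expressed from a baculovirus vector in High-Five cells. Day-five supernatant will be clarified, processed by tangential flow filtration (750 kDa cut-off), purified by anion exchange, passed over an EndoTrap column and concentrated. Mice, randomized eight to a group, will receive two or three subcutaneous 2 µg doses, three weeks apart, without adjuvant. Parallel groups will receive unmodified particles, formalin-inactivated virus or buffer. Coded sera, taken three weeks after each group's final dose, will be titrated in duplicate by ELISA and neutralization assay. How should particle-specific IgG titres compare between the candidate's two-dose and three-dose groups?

Virus-like particles display repeated epitopes that cross-link B-cell receptors efficiently, so they can induce IgG without adjuvant. The first dose primes, the second expands memory cells, and a third usually adds further antibody-secreting cells, with diminishing returns.

Residual baculovirus, DNA or endotoxin could act as an unintended adjuvant. To erase the difference between schedules, though, it would have to drive the response to its ceiling after only two 2 µg doses, which is unlikely for what remains after filtration, anion exchange and endotoxin removal. Both groups also receive the same preparation, so any such stimulation is part of the vaccine whose schedule is being chosen. Sampling each group three weeks after its last dose puts them at comparable points in the response.

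The three-dose group should therefore have the higher particle-specific IgG titre, as a rough estimate by a few-fold, with some overlap between individual mice. Compare log titres and report the ratio of geometric means with its confidence interval to judge whether the gain warrants a third injection.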